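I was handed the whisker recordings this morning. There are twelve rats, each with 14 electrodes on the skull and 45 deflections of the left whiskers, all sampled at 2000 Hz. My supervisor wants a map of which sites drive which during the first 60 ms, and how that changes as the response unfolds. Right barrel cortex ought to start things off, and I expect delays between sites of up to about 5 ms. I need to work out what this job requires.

Densely sampled signals need many lags to span a short delay, and every added lag gives noise more chances to pose as a connection. A General Linear Kalman Filter fitted to all my trials at once, with the usual constants, could therefore lose barrel cortex among false drivers. My most important choice is to fit trials one at a time and average their connectivity, accepting later peaks.

I will keep 2000 Hz. My 45 trials should suffice, as the benefit tends to flatten beyond roughly 20. Covering 5 ms takes ten lags, and I will go slightly higher if information criteria disagree. Both adaptation constants, for noise covariance updating and coefficient drift, will start at 0.02.

After filtering each epoch, I will take its lag-r coefficient matrices A_r(t) and form A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), with Fs = 2000. Squared partial directed coherence from j to k is then |A_kj|² / Σ_m |A_km|². I will average that over trials and over our frequency band.

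An excellent fit would not tell me that the map is right, so I must test the connections. At barrel cortex's peak, I will subtract the runner-up's summed outflow from its own and bootstrap the difference across rats, looking for a 95% interval entirely above zero. Separately, I will ask whether the peak latency is physiologically plausible and whether expected targets receive more than equally distant control electrodes.

If exact timing becomes essential and the delays are firmly known, I can try a joint fit after antialiased downsampling to 500 Hz, with three lags and constants of 0.02–0.05. Downsampling too far would erase brief interactions. Staying at full rate with constants near 0.001 is less tested and gives up the speed I would be after.

These numbers have a narrow evidence base, so I will rerun everything with adjacent orders and constants.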